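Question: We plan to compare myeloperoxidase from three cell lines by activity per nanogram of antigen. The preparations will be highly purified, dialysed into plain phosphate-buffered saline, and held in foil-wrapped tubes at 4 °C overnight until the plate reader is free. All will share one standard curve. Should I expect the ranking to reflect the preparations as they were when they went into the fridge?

Best answer: An overnight hold raises the question of what can react in the meantime, since samples lose their starting form when stored with something that alters it. The enzyme ACE2, for instance, loses its purification tag while sitting in culture, probably by trimming itself.

For myeloperoxidase, the damaging partner is hydrogen peroxide from cells or light-exposed medium. It destroys activity but spares ELISA signal, unequally between lines, which is why cultures need catalase during secretion and collection. Your tubes contain neither cells nor medium, so they lack that supply. Any damage from culture will remain, but the ranking should survive the night. Hold them as planned and assay without adding catalase.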